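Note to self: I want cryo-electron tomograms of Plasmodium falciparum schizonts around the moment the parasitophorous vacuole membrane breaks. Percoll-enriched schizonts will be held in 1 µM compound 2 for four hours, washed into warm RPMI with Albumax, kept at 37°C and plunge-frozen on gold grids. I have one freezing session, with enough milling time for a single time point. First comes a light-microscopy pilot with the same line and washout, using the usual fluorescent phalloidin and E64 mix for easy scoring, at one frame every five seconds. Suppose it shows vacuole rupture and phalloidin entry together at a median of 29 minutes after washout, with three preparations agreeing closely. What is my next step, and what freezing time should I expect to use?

The pilot and the grids share a parasite line and a washout, but only the pilot contains phalloidin and E64. Before carrying 29 minutes across, let's work out what happened at that moment.

Phalloidin lights up when it reaches the actin of the red cell skeleton, so it marks a leak in the outer membrane and says nothing directly about the vacuole. In transmitted light, you would score vacuole rupture when the merozoites suddenly look distinct. But haemoglobin escaping through that same leak can also sharpen their outlines. Your two simultaneous events could therefore be one event seen twice, with the vacuole having broken earlier.

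E64 adds another uncertainty. It is used because it stops the red cell membrane from bursting while allowing the vacuole to break. However, allowing a step does not mean leaving its timing alone, and a broad cysteine protease inhibitor could delay it, although labs report mixed results on whether E64 does. It also holds cells in a state that they would otherwise leave quickly. On your grids, without E64, many cells that had reached this point could already be free merozoites.

The other worries are smaller. Five-second frames cannot create an error of minutes. Phalloidin stays outside until the membrane leaks, so it is unlikely to alter earlier steps. The compound 2 hold and washout are common to both experiments. Close agreement among three preparations argues against erratic handling, although all three would share any bias from the mix.

You could add E64 to the grids, but you would then mostly collect arrested aftermath, when you want the membrane as it breaks. With only one time point available, another afternoon of filming is cheap.

So your next step is to repeat the pilot in the exact freezing medium at 37°C, without the mix, scoring the loss of the vacuole boundary and checking that egress follows shortly afterwards. Freeze at the peak of those rupture times, counting handling and blotting in the interval. I expect roughly 15 to 20 minutes after washout. I am fairly confident that 29 minutes should not be adopted untested, but only moderately confident of that earlier window, so let the new movies set the clock.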